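A larval escape assay is meant to reveal whether fruit flies avoid contaminated food. Larvae quickly leave yeast paste containing *Erwinia* bacteria on nutrient agar, yet remain on plain agar, probably because the bacteria cannot make repellent there. In general, a microbe's apparent inactivity may reflect what its surroundings fail to supply.

**Worked case**

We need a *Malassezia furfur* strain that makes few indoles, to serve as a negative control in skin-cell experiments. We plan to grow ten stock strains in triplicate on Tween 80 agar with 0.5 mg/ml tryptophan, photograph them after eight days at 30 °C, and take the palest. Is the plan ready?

The choice rests on a product's absence from a sparse plate, where underfeeding can imitate inability. Like the bacteria in their paste, the yeast has something to eat but little support underneath. The chosen control could make abundant indoles once conditions change.

The plan needs revising, because Tween 80 agar can leave capable producers pale at this dose, possibly through lack of sulfur. Ordinary nutrient agar is no remedy here, since its peptone supplies competing nitrogen. Screen on peptone-free mDixon, then retest pale strains for about ten days on a glucose, salts and lipid medium with 0.5 g/l MgSO4. Choose one that grows comparably, stays pale on both, and proves low in the relevant indoles by LC-MS.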